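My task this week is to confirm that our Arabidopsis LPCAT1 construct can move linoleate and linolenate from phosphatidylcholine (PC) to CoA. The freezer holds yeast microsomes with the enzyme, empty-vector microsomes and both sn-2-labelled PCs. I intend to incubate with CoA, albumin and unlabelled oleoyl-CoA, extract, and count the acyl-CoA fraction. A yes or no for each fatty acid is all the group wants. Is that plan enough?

I remember that this readout can badly mislead with ricinoleate. When LPCAT2 releases that hydroxy fatty acid in yeast microsomes, nearly all of it shows up as free acid in the chloroform, and other plant LPCATs seem to give the same pattern. Anyone measuring it has to add free acid to acyl-CoA, or a preferred group appears almost inert.

My substrates, though, are linoleate and linolenate. Both are recovered as acyl-CoA in this system, so the fraction I plan to count will contain my product. I can't assume recovery is complete, but I'm not claiming an absolute rate. Label in acyl-CoA clearly above the control shows that transfer occurs, which is the whole question.

So I'll incubate for an hour at 30 °C and extract with acetic acid and chloroform/methanol. I'll wash the aqueous phase and protein with chloroform to remove leftover PC, then saponify, acidify, extract, separate and count the fatty acids. The ordinary acyl-CoA assay goes ahead, with empty-vector tubes beside each substrate.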